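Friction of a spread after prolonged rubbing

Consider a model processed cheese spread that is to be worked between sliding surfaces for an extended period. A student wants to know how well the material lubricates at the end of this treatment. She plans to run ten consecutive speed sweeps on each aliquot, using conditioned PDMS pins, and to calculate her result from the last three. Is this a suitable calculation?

It is. Leaving out early sweeps causes trouble when the aim is to describe an intact spread. In model casein and palm fat spreads on PDMS, the boundary friction peak falls and narrows after one sweep, so that aim calls for first sweeps of fresh aliquots.

Here the subject is the rubbed material, and including the first sweep would mix in a state the student is not asking about. She should give every aliquot the same treatment, average sweeps eight to ten within each, and report the mean across aliquots together with the load and sliding history.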